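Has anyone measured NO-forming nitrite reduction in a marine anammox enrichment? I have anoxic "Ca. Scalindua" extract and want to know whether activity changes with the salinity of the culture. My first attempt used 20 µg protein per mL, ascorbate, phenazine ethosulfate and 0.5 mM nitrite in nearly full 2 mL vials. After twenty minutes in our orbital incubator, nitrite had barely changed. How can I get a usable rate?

Put 0.3 mL of reaction in a sealed, anoxic 20 mL vial and let it stand for two to four hours with the orbital drive off. Keep it dark, and start at 30 °C if your extract tolerates that.

The extra headspace probably helps by taking up inhibitory NO. You might expect swirling to help further, but it can cost activity in anammox extracts, and a layer that thin should lose NO within minutes anyway. Twenty minutes is also too short. At Kuenenia-like rates, you would use only about 3% of your nitrite.

The warning about shaking rests on sparse evidence from "Ca. Kuenenia", and nobody knows the cause, so check it for Scalindua. Split one extract between still and shaken replicates, give each set its own enzyme-free blanks, and shake in future only if that set is clearly faster.

Then treat every salinity sample identically. Fit the linear nitrite decline, subtract the blank, and divide µM/s by mg protein per mL to obtain nkat/mg.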